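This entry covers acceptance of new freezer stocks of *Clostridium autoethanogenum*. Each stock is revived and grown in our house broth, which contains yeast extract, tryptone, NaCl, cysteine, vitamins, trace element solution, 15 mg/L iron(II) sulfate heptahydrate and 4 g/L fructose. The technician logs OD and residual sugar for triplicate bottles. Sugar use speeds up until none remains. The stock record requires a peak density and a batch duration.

Reading these values straight from the curves can understate performance when complex ingredients alone supply iron, because starved cells finish their sugar slowly while barely growing.

1. Note the recipe. Ours adds about 54 µM iron, well above the roughly 20 µM that a close relative needs for this much fructose.
2. Proceed without supplementation tests, because consumption that accelerates to the end indicates ordinary carbon exhaustion.
3. Record peak OD and time to sugar depletion, since both fairly describe the stock.
4. Give means and standard deviations so that later stocks can be compared.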